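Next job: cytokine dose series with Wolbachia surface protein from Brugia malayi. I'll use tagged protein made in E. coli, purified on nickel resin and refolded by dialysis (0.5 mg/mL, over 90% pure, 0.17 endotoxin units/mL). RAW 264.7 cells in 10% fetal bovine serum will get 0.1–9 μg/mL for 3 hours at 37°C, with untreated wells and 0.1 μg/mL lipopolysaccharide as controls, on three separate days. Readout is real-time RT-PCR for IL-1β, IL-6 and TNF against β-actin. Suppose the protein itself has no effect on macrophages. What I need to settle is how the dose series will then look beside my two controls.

Our PCR reports cytokine transcripts whatever induced them, so we need to ask what else enters the wells with an inert protein. The obvious candidate is E. coli endotoxin. We have 0.17 units/mL in a 500 μg/mL stock, and the top dose dilutes that about 56-fold, leaving 0.003 units/mL. At roughly 0.1 ng per unit, that is about 0.3 pg/mL, some 300,000 times below our positive control. RAW cells in serum are sensitive, but substantial induction generally takes roughly tens to hundreds of pg/mL. The assay would have to underestimate endotoxin by around a hundredfold to give us a convincing false dose response.

What might an endotoxin assay miss? Bacterial lipoproteins induce the same genes through TLR2, and 90% purity does not exclude them. We would need roughly nanograms per millilitre, or about 0.01–0.1% of the top dose, so this is harder to dismiss by arithmetic. Still, the very low endotoxin suggests that purification removed envelope material efficiently, and nothing here points to selective retention of lipoprotein. We would investigate it if a response appeared, but it is not our leading prediction.

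So we should expect an essentially flat series from 0.1 to 9 μg/mL, with IL-1β, IL-6 and TNF relative to β-actin all close to untreated wells. Lipopolysaccharide should strongly induce all three at 3 hours, probably with larger fold changes for IL-1β and IL-6 because their baselines are so low. Those low baselines may also give noisy ratios without a dose trend. The measured endotoxin is too little to bend the curve. If we did see a reproducible rise, we would test a mock purification from empty-vector E. coli before crediting it to the protein.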